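Dear Tomas,

Can a correct count give the wrong capacity? Titrate plastic beads carrying oleate-coated quantum dots and you find plenty of acid groups, but far fewer will accept a molecule. The coating probably adds groups accessible only to protons. The count includes members that cannot do the job.

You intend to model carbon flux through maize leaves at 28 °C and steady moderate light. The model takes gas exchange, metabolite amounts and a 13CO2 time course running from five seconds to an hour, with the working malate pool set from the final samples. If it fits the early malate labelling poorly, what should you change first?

Look at the input that equates being detected with taking part, since it will collect anything else the probe reaches. An hour of label probably reaches non-photosynthetic malate, much as protons reach the coating. Your model would then have too large a pool to fill, and might distort fluxes to compensate. Not every laboratory's results suggest a large excess, so test this before adding reactions.

Treat the plateau as an upper bound. Using individual samples from the first 20 s, regress percent unlabelled malate on percent unlabelled aspartate, which is nearly all photosynthetic. With intercept a, the active percentage is 100 − a. Compare that with your present value. If it is clearly smaller, subtract a percent of total malate from the unlabelled amount, leave the labelled amounts alone, recalculate the percentages and refit the early points.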